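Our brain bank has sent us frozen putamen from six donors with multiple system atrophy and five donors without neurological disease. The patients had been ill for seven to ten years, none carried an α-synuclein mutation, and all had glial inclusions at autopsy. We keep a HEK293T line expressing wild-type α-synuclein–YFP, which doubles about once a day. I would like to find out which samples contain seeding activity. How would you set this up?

Most people would start with the wild-type reporter that matches the patients' protein, and that is right here.

A matching reporter can miss some brain seeds, notably those from E46K mice given E46K fibrils, possibly because they grow too slowly for dividing cells. Those call for an E46K,A53T reporter. Your samples are from multiple system atrophy, whose seeds propagate in dividing cells with wild-type or A53T reporters. E46K blocks them, so keep your existing line.

Prepare all eleven extracts identically and add equal amounts to replicate wells. After about four days, divide total aggregate fluorescence by cell count. Compare each patient with the background that the unaffected donors give in the same line.

Begin with a pilot on the sample richest in inclusions, since that confirms your extraction and delivery work on real tissue. If another patient's sample is negative, stain adjacent tissue for phosphorylated α-synuclein and blot for insoluble total α-synuclein to see whether that piece contained aggregates. Report samples reproducibly above background as having seeding activity.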